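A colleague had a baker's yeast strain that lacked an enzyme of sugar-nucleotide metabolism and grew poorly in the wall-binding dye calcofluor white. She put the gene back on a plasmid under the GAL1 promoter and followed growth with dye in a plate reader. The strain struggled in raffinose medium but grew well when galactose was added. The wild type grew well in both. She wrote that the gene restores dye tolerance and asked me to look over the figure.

The figure does not yet support that sentence. Galactose switched on the gene, but it also fed a cell whose defect lies in sugar metabolism, and that alone could restore tolerance. The wild type cannot reveal this because it has no defect to correct.

The missing culture is the deletion strain carrying empty vector, grown with galactose and dye. She should run this strain, the complemented strain and the wild type on one plate, with and without galactose, and divide each growth rate in dye by the matching rate without dye.

If the empty-vector strain still struggles in galactose while the complemented strain recovers, the gene earns the credit. If it partly recovers, only the further improvement belongs to the gene. If both recover equally, she needs the native promoter or a non-sugar inducer.

A pathway map showing no bypass would not settle this, nor would wall polysaccharide measurements that stay low, since sugars can act by unknown routes and small changes may suffice. Whether this mutant responds is unknown until she tests it.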